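Can one leaf have two water contents? Judged by reflected infrared light, a wheat leaf can seem wetter from below than from above. Its faces differ in structure, which probably alters the same wavelengths that are used to estimate water.

Lung cells grown in contact with air pose a similar puzzle. One line can seem slower than another at transporting nanoparticles, possibly just because it covers itself with deeper liquid. In both cases, a reading is credited to one property although something else may be moving it.

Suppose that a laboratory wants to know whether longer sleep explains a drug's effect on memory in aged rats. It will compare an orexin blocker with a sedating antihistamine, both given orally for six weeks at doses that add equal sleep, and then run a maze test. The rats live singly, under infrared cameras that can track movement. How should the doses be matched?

The cameras are tempting, but they register stillness, which has more than one source. Sleep corresponds to the leaf's water or the cells' transport, and motionless waking to the leaf's structure or the liquid's depth. If the antihistamine leaves rats lying awake, it will be credited with too much sleep. Should only the other drug improve memory, sleep would look irrelevant even if it were responsible.

For filmed rats this is a suspicion, but it has a close precedent. Piezoelectric cage floors, which sense movement and breathing, can overstate mouse sleep by different amounts for different drugs, especially the antihistamine doxepin, probably by counting quiet wakefulness. Equal gains on such sensors do not establish equal sleep.

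A botanist can keep to one leaf face, but this experiment needs both drugs. Record brain and muscle activity (EEG/EMG) in a subset under vehicle and each drug, at the intended doses and hour. Compare total and non-REM sleep directly, and adjust the doses until the confidence interval excludes any difference that is substantial beside the gain.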